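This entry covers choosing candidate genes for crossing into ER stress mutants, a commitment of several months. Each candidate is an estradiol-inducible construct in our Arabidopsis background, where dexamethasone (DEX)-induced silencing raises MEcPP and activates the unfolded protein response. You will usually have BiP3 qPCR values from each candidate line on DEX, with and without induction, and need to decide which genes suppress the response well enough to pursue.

1. Hold the shortlist until the parent has received both inducers. Estradiol itself can reduce BiP3 without altering silencing or MEcPP, making inactive candidates look protective.
2. Treat parent and candidates side by side with DEX plus estradiol or vehicle. Sacrifice unstressed groups first, because they cannot reveal suppression under stress.
3. Calculate each line's estradiol-minus-vehicle change in Ct(reference) − Ct(BiP3). Measure the parent's afresh, because evidence on its size is scant.
4. Subtract the parental change from each candidate's. Advance those whose interaction confidence interval lies below zero, since only the extra drop supports transgene activity.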